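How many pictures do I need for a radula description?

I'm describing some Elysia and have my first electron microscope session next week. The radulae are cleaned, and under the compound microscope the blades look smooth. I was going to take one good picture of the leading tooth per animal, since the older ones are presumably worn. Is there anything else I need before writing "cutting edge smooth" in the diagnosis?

Photograph the entire edge of every fully formed tooth you can reach by SEM, in both limbs, right to the end of the descending one. Those older teeth can have denticles even when the leading tooth has none. Both states can share a radula, so your single picture could mislead you. The compound microscope is little reassurance, as it may not resolve fine denticles.

Mount the ribbon sideways and number outward from the leading tooth. Log each as denticulate, smooth or unscorable (hidden, dirty or broken), noting damage. Tilt before you call anything smooth, and don't quit because the first few match. Then give denticulate over scorable counts per limb and animal.

Write "smooth" only if denticles are absent throughout, and say how much you saw and at what resolution. If you find both kinds, say so and show both with their positions. Your diagnosis then needs support from other features, such as reproductive anatomy and DNA.

Little is known about how common this is or what causes it, so check several adults before blaming wear.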